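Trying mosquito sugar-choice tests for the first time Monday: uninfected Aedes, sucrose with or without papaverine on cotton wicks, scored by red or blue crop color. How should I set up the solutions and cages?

Start with 10% sucrose on both wicks and 1 mM papaverine hydrochloride in one, adding 0.1 and 5 mM groups if you have enough mosquitoes. Treat those doses as a range finder. Dissolve the drug in water with gentle warming, make it fresh and protect it from light. Avoid neutral buffers, which can precipitate it, and match the control's pH to the drug solution.

Reasonable starting dyes are 0.05% Blue No. 1 and 0.1% Allura Red. Avoid substituting indigo carmine (Blue No. 2) in the drug solution, since papaverine can make it less visible over time in agarose food and might do so on wicks, hiding drug feeders. Before Monday, check that each dye holds its color with and without your highest dose for the full storage and feeding time, and replace any that fades.

Put 30 to 50 adults, four to seven days old and never blood-fed, in each 20 to 30 cm cage. Use one sex or score the sexes separately. On Sunday, replace their sugar with water for about 24 hours. On Monday, remove the water and add two identical vials, each holding about 10 mL with a dental wick protruding 2 cm, roughly 10 to 15 cm apart. Presoak the wicks so they are wet without dripping.

Aim for four cages per dose, covering each combination of drug color and side, and repeat on other days, since the cage is your replicate. Include cages with plain sucrose in both colors to reveal dye bias. Leave them undisturbed for three hours at about 27°C and 70 to 80% humidity, in even light and away from people, whose breath distracts females.

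Freeze the cages, then score abdomens blind on a white background as red, blue, purple or unfed. Feed a few spare mosquitoes each dye and a mixture as references, and squash doubtful specimens on filter paper, since dark scales hide color. Calculate preference as drug-only minus control-only feeders, divided by all fed mosquitoes, including purple ones.

If fewer than half of the controls feed, extend the test overnight, including dusk and dawn. If they feed well but ignore the drug, try 2 to 5% sucrose, which masks bitterness less.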